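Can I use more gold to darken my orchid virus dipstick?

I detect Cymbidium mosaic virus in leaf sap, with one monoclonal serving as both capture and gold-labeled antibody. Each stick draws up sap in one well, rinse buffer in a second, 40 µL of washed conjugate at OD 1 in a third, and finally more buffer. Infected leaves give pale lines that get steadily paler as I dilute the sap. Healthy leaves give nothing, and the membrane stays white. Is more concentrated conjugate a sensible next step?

Yes, try increasing it.

Extra conjugate can backfire in a same-antibody test when gold and sample mix before reaching the line. The detector then has a head start and can apparently cover the epitopes needed for capture, so labeled virus flows past. Evidence for that effect is limited and varies between labs.

Your sticks, however, take up sap and a rinse before they see any gold. The virus is already held at the line when the detector arrives, so the detector cannot coat it ahead of capture. You face the ordinary tradeoff between signal and background, which you can settle as follows.

1. Concentrate some of your present conjugate by gentle centrifugation and resuspend it in its usual buffer. Check that the spectrum has not broadened or shifted, which would suggest aggregation.
2. Prepare OD 2, 4, 6 and 8, retaining OD 1 as your reference. Use 40 µL throughout, and keep the order of wells, rinse volumes and reading time unchanged.
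3. At each level, run healthy sap, a weak positive made in healthy sap, and a strong positive, all at least in duplicate.
4. Measure the test line and the neighboring membrane with a reader or with photographs under fixed lighting. Plot line intensity and background against OD to check that the added gold really helps.
5. Take the level that gives the clearest weak positive while healthy sap stays blank. If the signal plateaus, use the lowest OD on the plateau. If it is still climbing at OD 8 with clean blanks, extend the series.
6. If the lines remain pale, try more capture antibody or another running buffer.
7. Compare the original and chosen settings on replicated serial dilutions of infected sap before claiming a better detection limit.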